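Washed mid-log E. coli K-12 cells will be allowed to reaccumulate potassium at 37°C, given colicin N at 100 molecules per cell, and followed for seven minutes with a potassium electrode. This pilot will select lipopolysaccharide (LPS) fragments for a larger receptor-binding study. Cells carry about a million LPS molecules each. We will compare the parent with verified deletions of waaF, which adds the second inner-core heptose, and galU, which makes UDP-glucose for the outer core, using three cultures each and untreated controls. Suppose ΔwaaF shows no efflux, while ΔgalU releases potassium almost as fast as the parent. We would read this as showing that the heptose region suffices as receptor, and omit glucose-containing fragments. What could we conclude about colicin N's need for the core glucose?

The untreated controls cover spontaneous potassium leakage, and fast efflux from ΔgalU would show that colicin N still binds, enters and forms pores. The harder step is knowing which LPS molecules it used.

Deleting waaF truncates the core, but it also disturbs outer-membrane assembly and can lower OmpF, which colicin N needs for entry. Absent efflux could therefore reflect poor entry as well as lost binding. Even if it reflects binding, this mutant lacks both the second heptose and everything beyond it, so it cannot distinguish heptose from glucose.

That leaves the argument resting on ΔgalU having no core glucose. However, this deletion removes the main supply of UDP-glucose while leaving the transferase, WaaG, intact. Any trickle from another enzyme, possibly the GalU relative GalF, could still be built into the core. Verifying the deletion does not exclude this.

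Would a trickle matter? You are adding 100 colicins to a million LPS molecules, or one per 10,000. If just 1% of cores carried glucose, there would be 100 potential receptors per colicin, and even 0.1% would provide ten. Such a minority could escape notice on an LPS gel. Binding might be slower, but a single pore can drain much of a cell's potassium, and if entry limits the rate, efflux could look almost normal. Three cultures would simply reproduce that ambiguity.

You could therefore conclude that colicin N tolerates loss of GalU, but not that it can do without core glucose. Keep the glucose-containing fragments alongside the heptose-only ones, and add ΔwaaG to the pilot, since it blocks attachment of the first glucose regardless of supply. Check that strain's outer-membrane OmpF level so that a negative result is interpretable. Fast efflux from ΔwaaG would support dropping the glucose fragments, whereas loss of efflux with OmpF preserved would favour keeping them.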